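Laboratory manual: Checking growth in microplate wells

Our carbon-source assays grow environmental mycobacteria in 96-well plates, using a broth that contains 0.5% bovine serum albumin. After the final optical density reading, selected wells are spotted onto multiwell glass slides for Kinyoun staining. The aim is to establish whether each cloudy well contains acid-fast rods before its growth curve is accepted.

1. Dry thin spots completely, then fix for 2 hours at 65°C. Stopping here would let many rods float off during staining, despite the albumin.
2. Irradiate the uncovered spots in a UV-C crosslinker, which converts that albumin into a working adhesive. Start near 2.1 J/cm². The time in seconds is 2,100 divided by irradiance in mW/cm².
3. Stain normally, including a medium-only spot, because the background will be redder.
4. Before routine use, compare bacillus counts against shielded slides, because this format needs validating and UV may make scarce rods stain faintly.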